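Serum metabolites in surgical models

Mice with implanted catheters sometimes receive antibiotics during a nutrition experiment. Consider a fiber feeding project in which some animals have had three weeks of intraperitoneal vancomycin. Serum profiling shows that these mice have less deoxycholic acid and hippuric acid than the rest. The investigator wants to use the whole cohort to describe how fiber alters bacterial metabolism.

Analyze the treated mice separately, because pooling could credit diet with an antibiotic effect. Injection does not reliably protect microbial metabolites, even when clearance is mainly renal. In rats, repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid, resembling oral treatment. Hippuric acid also depends on host conjugation and kidney function. Raised taurine-conjugated primary bile acids point more selectively to gut exposure, although their absence excludes nothing. The rat evidence is limited, so verify it in mice by comparing drug and vehicle injections on one diet, measuring fecal drug and community composition too.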